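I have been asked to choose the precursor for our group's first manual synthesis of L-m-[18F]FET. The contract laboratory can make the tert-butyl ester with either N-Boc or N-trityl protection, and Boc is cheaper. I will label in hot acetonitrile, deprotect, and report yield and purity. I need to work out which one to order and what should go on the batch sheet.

My product's enantiomer ratio will reflect both the precursor and the hot labeling step. Boc tert-butyl esters lose about 20 points of enantiomeric excess there with hydroxide, probably because of base, and tosylate elution only halves that. Trityl is my best bet, since it gives essentially one enantiomer of [18F]FET, although differences in ring substitution, source and procedure may contribute. I will order trityl, resolve a racemic standard by chiral HPLC, and record ee = 100 × (S − R)/(S + R) both before and after labeling.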